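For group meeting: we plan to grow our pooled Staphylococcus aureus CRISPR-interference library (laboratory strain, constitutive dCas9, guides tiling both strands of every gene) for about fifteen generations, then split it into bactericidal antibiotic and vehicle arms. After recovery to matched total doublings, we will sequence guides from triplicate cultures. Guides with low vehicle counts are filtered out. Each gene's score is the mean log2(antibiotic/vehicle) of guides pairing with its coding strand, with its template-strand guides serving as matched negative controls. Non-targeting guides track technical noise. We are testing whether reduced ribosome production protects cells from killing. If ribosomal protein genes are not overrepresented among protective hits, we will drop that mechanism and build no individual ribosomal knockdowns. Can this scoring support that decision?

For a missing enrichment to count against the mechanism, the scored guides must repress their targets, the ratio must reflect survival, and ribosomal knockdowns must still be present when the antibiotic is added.

These conditions conflict for the coding-strand guides. They repress efficiently, most ribosomal proteins are essential, and dCas9 is active throughout. A clone growing at half the normal rate declines about 180-fold over fifteen generations, so many effective guides will be filtered out.

The question is then where viable cells with reduced ribosome production would be found in this pool. Template-strand guides are the natural candidates. Their slight repression is negligible for many genes, but could matter where small changes in dosage affect growth. Principles alone do not establish that it alters killing. Support for that comes from a small amount of experimental data in S. aureus, where these guides tend to shift toward protection across ribosomal genes. The designated controls are thus likely to contain the signal, and normalizing to them would conceal it.

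The scoring cannot support dropping the mechanism. Analyze template-strand guides separately as partial loss-of-function alleles, with non-targeting guides as the reference, and test for a positive shift in the ribosomal class. Compare vehicle counts with the initial library to look for the small growth cost expected of real knockdown. Before a final decision, measure surviving fractions in a few inducible strains titrated to mild repression, since an absent shift could reflect ineffective guides.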